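Can a mutant look too healthy? I've been reading that yeast deletion strains from a library sometimes withstand a night of drug treatment that kills newly made knockouts. Generations of regrowth have probably selected second mutations that offset the first.

Likewise, sickly yeast with an essential gene divided between two plasmids can recover the intact protein after one night without selection. Recombination probably rejoins the overlapping pieces, and those cells race ahead. Either way, propagation promotes whatever relieves the defect, and the mutation seems gentler than it is.

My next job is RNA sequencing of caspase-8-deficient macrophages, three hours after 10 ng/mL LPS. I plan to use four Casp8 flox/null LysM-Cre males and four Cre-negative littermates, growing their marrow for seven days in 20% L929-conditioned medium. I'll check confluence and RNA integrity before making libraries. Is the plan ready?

I also have a round of growth between a costly mutation and its readout, giving unburdened cells time to spread. Mine wouldn't even need a new mutation, only a failure to excise. If losing the sole working allele kills early progenitors, those escapers could give me confluent plates, excellent RNA and a misleadingly short list of changed genes.

It isn't ready, then, and I have no plasmid markers to select for. I'll switch to Casp8 flox/flox LysM-Cre donors and 100 ng/mL recombinant M-CSF, which can produce deleted macrophages without necroptosis rescue, perhaps by postponing complete loss. I'll make both changes, since their contributions haven't been separated. Results elsewhere are mixed, so I'll pilot this with Cre-negative flox/flox littermates and require deletion by PCR and immunoblot on day 7 before sequencing anything.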